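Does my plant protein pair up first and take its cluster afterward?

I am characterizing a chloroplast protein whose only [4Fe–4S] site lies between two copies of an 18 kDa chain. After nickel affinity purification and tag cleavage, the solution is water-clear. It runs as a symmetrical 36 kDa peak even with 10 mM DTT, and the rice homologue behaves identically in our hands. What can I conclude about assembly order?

Calling this a preformed dimer could double the true apo size and put the assembly steps backward. Water-clear protein can still carry a metal across its cluster cysteines. DTT would leave that link intact, peak shape cannot reveal it, and the rice protein may have picked up the same thing.

The decisive step is thorough chelation. Give a sample a night at room temperature in 25 mM MOPS, pH 7.0, containing 100 mM dipicolinic acid. A quick EDTA wash may not do. Inject it and an untreated control at the same concentration, using degassed buffer with reductant, and look for a shift toward 18 kDa.

Next, change the ligand cysteines to alanine, verify the fold by CD, and see whether that variant is monomeric even without chelation.

Finally, desalt the stripped protein and incubate it anaerobically overnight with 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide. Desalt and size it promptly. A colored dimer beside colorless leftover monomer, with no dimer from the variant, means the cluster drives pairing. This behavior is not widely documented, so check by elemental analysis that chelation really removed a metal.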